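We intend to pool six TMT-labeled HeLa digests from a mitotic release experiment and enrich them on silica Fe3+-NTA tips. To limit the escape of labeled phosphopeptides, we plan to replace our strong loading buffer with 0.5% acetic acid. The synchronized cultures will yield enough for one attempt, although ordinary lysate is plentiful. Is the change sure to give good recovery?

Try 0.5% acetic acid, on a tip equilibrated with that acid at pH 3.0, but test it on ordinary lysate first. It is the first remedy to try, with no guaranteed gain.

The test follows from what reaches the detector. Suppose two channels contain amounts A and B of a phosphopeptide, and the tip recovers a fraction r. Their reporter ratio is rA/rB = A/B, however small r becomes. Specificity is calculated within the eluate, so it cannot supply r either. Tagged phosphopeptides can therefore escape while both checks look excellent.

You need a measurement outside the eluate. Label half a pilot digest, mock-label the remainder, and load equal amounts of each in both buffers. Re-enrich the flow-throughs and washes. With phosphopeptide signal E in the first eluate and F in the recaptured material, the fraction lost is approximately F/(E + F). Peptides that never bind are missed, so obtain absolute recovery by comparing labeled standards added before and after enrichment.

Adopt the milder load if it loses less labeled material with acceptable specificity, and set input to the amount needed divided by the labeled recovery.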